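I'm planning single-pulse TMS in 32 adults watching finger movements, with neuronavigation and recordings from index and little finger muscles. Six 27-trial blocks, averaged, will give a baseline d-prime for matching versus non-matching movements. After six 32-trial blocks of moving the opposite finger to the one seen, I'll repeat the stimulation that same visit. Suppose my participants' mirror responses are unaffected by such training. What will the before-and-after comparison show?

It should show essentially no change. Each muscle should still respond more to its matching movement, with a positive d-prime close to baseline and a mean before-and-after difference near zero, within sampling error.

Repeated stimulation and viewing could make responses drift, but to mimic training that drift would have to alter the separation between matching and non-matching trials relative to their spread. The usual changes over a session, such as in alertness or overall excitability, affect both trial types together and largely cancel in d-prime. Spaced single pulses produce little lasting plasticity, and neuronavigation limits coil drift. Passive viewing also teaches no new pairing between a seen movement and a muscle, and a few hundred presentations are small beside the lifetime of experience behind the existing mapping.

Averaging six blocks gives you 162 baseline trials, which smooths the considerable noise in any single block. Individual participants will still move up or down on retesting, but the group of 32 should retain its original muscle-specific preference.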